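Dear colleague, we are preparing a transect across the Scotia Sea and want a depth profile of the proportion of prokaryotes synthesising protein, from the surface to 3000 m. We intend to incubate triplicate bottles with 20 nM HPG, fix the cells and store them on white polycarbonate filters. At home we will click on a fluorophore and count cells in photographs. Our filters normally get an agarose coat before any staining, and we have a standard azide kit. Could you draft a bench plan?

The most valuable change is to replace that kit with one containing picolyl azide and copper protectant. With standard azide, expect to see only about half as many active cells in these waters. Doubling its dye or copper brings no clear benefit. The picolyl group probably helps by chelating copper, but the other components may contribute, so use the formulation intact.

1. At every depth, include a bottle killed before HPG is added. Process it exactly like the live bottles, because it will define your threshold.
2. Cut wedges and leave them free of agarose. Embedding ahead of the click reaction doubles background in aged seawater on your type of membrane.
3. Give each wedge 300 µl of kit mixture with 10 µM Alexa Fluor 488 picolyl azide and 2:1 CuSO4/protectant, at 2 mM copper. Incubate for 30 minutes at room temperature in darkness, then wash.
4. Lay the wedge cell-side down on a slide coated with 3% gelatine, let it dry, and peel it away. Expect roughly threefold less background, as in aged seawater. Avoid freeze transfer, which can lose half the cells or more.
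5. Check recovery with DAPI counts before and after transfer. Gelatine recovers about nine-tenths from embedded, unclicked filters, but yours will be handled differently. Look at the peeled membrane too, since fragments may inflate the counts.
6. Mount with DAPI and photograph live and killed preparations at a single exposure. Two seconds is a workable setting. Score at least 800 DAPI-stained cells per replicate.
7. Set a threshold that fewer than 2% of killed cells exceed, and divide the positive cells by all DAPI-stained cells.

This combination typically comes within a few percentage points of microautoradiography, although some undercounting may persist below 2000 m. Note that beside your deepest values, and run the entire transect with this one protocol.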